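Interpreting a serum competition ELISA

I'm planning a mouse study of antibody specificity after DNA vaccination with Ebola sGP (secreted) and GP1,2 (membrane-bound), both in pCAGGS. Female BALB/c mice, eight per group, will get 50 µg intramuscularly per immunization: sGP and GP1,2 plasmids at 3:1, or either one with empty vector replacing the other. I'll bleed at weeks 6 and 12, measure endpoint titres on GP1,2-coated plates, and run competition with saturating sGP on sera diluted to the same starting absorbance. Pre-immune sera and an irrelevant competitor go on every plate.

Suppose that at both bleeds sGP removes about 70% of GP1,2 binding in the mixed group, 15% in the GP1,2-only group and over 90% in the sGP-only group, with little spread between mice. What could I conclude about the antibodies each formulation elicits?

Let's start with what competition assays assume. They are simplest with a monoclonal antibody and a well-folded antigen, where enough competitor occupies every antibody that recognises it. We have polyclonal sera, so we measure a share of binding signal, weighted by abundance and affinity. We also need soluble sGP to display the epitopes it shares with coated GP1,2. Could poor folding or incomplete competition explain the 15%? Hardly, since the same competitor removes over 90% in the sGP-only group at matched starting absorbance.

Next we might worry that co-delivery changes antigen dose. Empty vector keeps both total DNA and each plasmid's dose matched, so we would need interference in expression itself. A modest effect could shift titres, but to turn 15% into 70% by suppressing GP1,2 it would have to be substantial, which is unlikely with matched promoter loads. Either way, we would still be measuring what that formulation elicits.

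Finally, does the mixture redirect the response or simply add two responses together? If roughly three quarters of the signal came from sGP-type antibodies and a quarter from GP1,2-type antibodies, we would get about 70%. The endpoint titres can help us see whether the noncompetable response actually shrank.

We can conclude that GP1,2 alone elicits GP1,2-binding antibodies that mostly do not recognise sGP, whereas those elicited by sGP alone almost all recognise both. The 3:1 mixture gives a predominantly cross-reactive response, with about 30% of binding resisting competition, and this pattern holds from week 6 to week 12. Neutralisation and protection would need their own assays.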